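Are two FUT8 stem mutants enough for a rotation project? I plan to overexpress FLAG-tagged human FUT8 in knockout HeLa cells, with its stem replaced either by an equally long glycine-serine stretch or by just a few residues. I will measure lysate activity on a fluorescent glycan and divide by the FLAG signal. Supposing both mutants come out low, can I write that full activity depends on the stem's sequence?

No, because both designs impair FUT8 even though full activity doesn't need that sequence. Expect about half the normal activity per amount of enzyme from the 79-residue linker and almost none from the tiny one. The length you skipped is the one that works, since a 44-residue glycine-serine linker gives full activity.

Add that construct and run the series against wild type and empty vector in three separate transfections, including clipped bands in your enzyme totals. Base your write-up on the most active replacement. If it repeatedly matches wild type, write that the sequence is dispensable for activity in this assay.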